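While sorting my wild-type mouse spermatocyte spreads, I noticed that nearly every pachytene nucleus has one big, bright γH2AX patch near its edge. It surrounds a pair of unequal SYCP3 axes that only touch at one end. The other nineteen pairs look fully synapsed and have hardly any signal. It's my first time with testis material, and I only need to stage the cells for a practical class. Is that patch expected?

Yes, that is the sex body, or XY body, and it is exactly what a normal pachytene spermatocyte should show. The longer axis is the X and the shorter is the Y. They synapse only at the small pseudoautosomal region, which is why they touch at one end. Their unsynapsed parts recruit the kinase ATR, which phosphorylates H2AX across the surrounding chromatin and helps silence both chromosomes. This is called meiotic sex chromosome inactivation. The nineteen autosomal pairs have synapsed and repaired most of their breaks, so they have lost nearly all their signal.

The patch is also a handy landmark, and your two stains are enough for staging.

- In leptotene, SYCP3 forms short, thin fragments and γH2AX covers much of the nucleus.
- In zygotene, the axes are longer and partly joined into thicker stretches. γH2AX fades from synapsed regions, and there is no compact sex body yet.
- In pachytene, there are nineteen thick, fully synapsed autosomal pairs, plus the XY pair in its bright patch.
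- In diplotene, the autosomal axes separate into bubbles and forks, often with thickened ends, while the sex body remains bright.

Students most often confuse zygotene with diplotene, because both have partly separated axes. Have them check γH2AX first, as widespread or patchy staining means zygotene and one compact patch means diplotene. Choose well-spread, nonoverlapping nuclei for the class, and save good leptotene and zygotene examples as you find them, since they are much scarcer than pachytene in adult testis.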